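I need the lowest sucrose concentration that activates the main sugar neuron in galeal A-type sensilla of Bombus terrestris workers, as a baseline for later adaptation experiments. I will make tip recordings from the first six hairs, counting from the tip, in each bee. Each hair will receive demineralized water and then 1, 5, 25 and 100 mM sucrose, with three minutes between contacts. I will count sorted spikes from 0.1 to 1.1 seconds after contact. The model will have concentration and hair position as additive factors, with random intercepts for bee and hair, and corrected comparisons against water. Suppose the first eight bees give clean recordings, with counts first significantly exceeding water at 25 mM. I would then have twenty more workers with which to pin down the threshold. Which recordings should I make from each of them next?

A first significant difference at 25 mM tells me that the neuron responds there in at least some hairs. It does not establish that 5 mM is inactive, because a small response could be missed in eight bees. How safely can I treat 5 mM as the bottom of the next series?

I cannot rely on it, partly for a reason that was found experimentally and does not follow from the design. Hairs 4–6 tend to fire more to water than the three nearest the tip, and even in clean recordings those spikes have not proved separable from the main sugar neuron's. Sugars that do not excite the hair silence this firing above about 10 mM. Sucrose may well do the same, replacing water spikes with sugar spikes while the total barely moves. Neither subtracting water nor giving each position a constant offset would correct that, so my 25 mM result may overstate the threshold by an unknown amount.

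This pattern has not been widely confirmed, and plotting my existing water counts by position will show whether my bees share it without using another animal.

I would record hairs 1, 2 and 3 alone in every remaining worker, presenting water and then 1, 2.5, 5, 7.5, 10, 15 and 25 mM sucrose, three minutes apart. The corrected comparisons against water will use only those positions, and the later adaptation experiments should use the same three hairs.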